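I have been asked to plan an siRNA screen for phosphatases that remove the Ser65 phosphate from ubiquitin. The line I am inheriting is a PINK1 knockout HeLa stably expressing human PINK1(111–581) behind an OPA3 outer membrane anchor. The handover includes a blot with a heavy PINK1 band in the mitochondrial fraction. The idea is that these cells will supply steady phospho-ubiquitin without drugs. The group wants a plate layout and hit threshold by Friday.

Before setting a threshold, I need a signal, and that band only shows that protein is present. Anchored PINK1 can accumulate without detectably phosphorylating ubiquitin or Parkin, even after depolarization. Activation probably requires engagement with the TOM import complex, which this anchor bypasses. I could end up screening blank wells.

My prediction should follow the delivery route. I expect little or nothing from this line, whereas wild type or an HSP60 presequence joined to 111–581 should activate upon depolarization.

I will check the plasmid for everything from Ile111 onward. Residues 111–135 form a predicted helix that packs against the C-terminal extension, and even slight trimming can prevent activation.

Then I will run a pilot in the knockout parent, with controlled expression of the anchored fusion, wild type, kinase-inactive D384A and the HSP60 fusion. That last construct separates the effect of the anchor from that of the truncation. Each gets vehicle or 10 µM CCCP for three hours. OPA1 cleavage will confirm depolarization, and basal PINK1 cleavage will show import.

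I will blot separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin, normalizing each to a mitochondrial loading control and then to depolarized wild type. With working controls, abundant uncleaved protein without phospho-ubiquitin would fit my prediction. Normal accumulation and phospho-Ser228 without phospho-ubiquitin would suggest faulty substrate recognition. Reduced accumulation with neither phosphorylation would suggest a catalytic or helix interface defect, with the latter losing more of the roughly 700 kDa PINK1–TOM complex on blue native PAGE.

Results from other labs are mixed, including reports that anchored fusions recruit Parkin, so our line deserves this test. If it gives a signal, I will titrate expression and compare phosphorylation with recruitment. Otherwise, Friday's plan will use depolarized wild type cells, with the threshold set from their control wells.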